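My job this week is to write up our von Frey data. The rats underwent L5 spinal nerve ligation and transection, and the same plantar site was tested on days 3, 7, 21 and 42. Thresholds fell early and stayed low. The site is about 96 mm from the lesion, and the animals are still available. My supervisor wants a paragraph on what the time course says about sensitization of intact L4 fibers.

I cannot assume that the same fibers supplied the skin throughout. A cut L5 nerve can grow past the outside of its ligature and conduct from the sciatic nerve within two weeks. Earliest arrival is roughly distance divided by 4 mm/day, an upper growth rate, so 96 mm gives 24 days. Tracers can show a connection by three weeks, which puts day 21 in doubt too.

Days 3 and 7 should therefore reflect spared input. For days 21 and 42, I will write that spared and regenerated afferents may both carry the signal. A steady threshold cannot distinguish them.

Because regrowth may depend on surgical technique, I should check our own rats in a terminal session. I will search ventral to each knot for a bypass, translucent when young and whiter later. Then I will record from fine, centrally cut filaments across most of the L5 dorsal root during sciatic stimulation and probing of our test site. Responses from that skin would establish reinnervation, though I still could not claim that those fibers trigger withdrawal.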